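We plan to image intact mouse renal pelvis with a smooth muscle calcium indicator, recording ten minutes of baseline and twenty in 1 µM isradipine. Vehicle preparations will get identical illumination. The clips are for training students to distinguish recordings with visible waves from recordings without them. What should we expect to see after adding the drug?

**Best answer**

Bleaching is the usual worry, but your identically lit controls would reveal it.

A single blocker at a single dose raises another question, since its effects on a second process can be mistaken for effects on its target. Iodide, used to remove peroxide from petals, also raises their superoxide signal for unknown reasons, leaving changes in cell shape ambiguous.

Likewise, isradipine may silence pelvic waves partly through T-type channels, while nicardipine spares them, possibly through resistant Cav1.3. Assigning waves to L-type channels therefore takes several dihydropyridines across concentrations and a T-type blocker.

But your clips assign nothing to any channel. A recording without waves serves your students whichever channels were blocked. Expect detectable waves to disappear within about five minutes. Use 1 µM isradipine alone, and take your quiet clips from late in the treatment.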